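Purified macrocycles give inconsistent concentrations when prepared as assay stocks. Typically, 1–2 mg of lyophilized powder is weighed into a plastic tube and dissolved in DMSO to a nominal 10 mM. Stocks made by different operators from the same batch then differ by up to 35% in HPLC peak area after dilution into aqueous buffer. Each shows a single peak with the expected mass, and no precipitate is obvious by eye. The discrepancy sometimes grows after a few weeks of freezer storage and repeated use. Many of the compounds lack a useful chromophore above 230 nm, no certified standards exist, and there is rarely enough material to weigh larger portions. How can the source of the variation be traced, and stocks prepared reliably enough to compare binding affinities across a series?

The likeliest cause is weighing. Static on a plastic tube can shift the reading by several tenths of a milligram, enough to explain the whole spread. Counterions and absorbed water also commonly make up 10 to 30% of the powder, biasing comparisons between compounds. Next come invisible precipitation or adsorption on dilution into buffer, and incomplete dissolution in DMSO. The storage drift probably reflects water uptake by repeatedly opened DMSO, which lowers solubility.

To separate these, have one person dilute the discordant stocks in triplicate into both 50% acetonitrile and assay buffer, centrifuge, and run them in one HPLC sequence at 214 nm. Differences that persist in acetonitrile lie in the stocks. If warming and sonicating those stocks closes the gap, material was undissolved; otherwise, suspect weighing. Differences seen only in buffer indicate precipitation or adsorption, calling for lower concentrations, low-binding plastic or 0.01% Tween 20. If everything agrees, examine the operators' pipetting and mixing.

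The lasting fix is to measure concentration after dissolution. Prepare stocks in DMSO-d6 and use quantitative proton NMR, which needs neither a chromophore nor an authentic standard. A 3 mm tube takes about 180 µL, and external calibration against dimethyl sulfone or maleic acid leaves the sample recoverable. Integrate resolved, nonexchangeable signals with a delay of at least five times T1, and expect accuracy within about 5%. Without NMR, use amino acid analysis for peptides, or charged aerosol detection if roughly 20% error is acceptable. Absorbance at 214 nm tracks an individual compound well, but responses differ across a series.

For routine preparation, let powders reach room temperature before opening and weigh into glass on a microbalance with an ionizer. Make one master stock at 2 to 5 mM, quantify it, record a reference HPLC area and freeze single-use aliquots. Perform serial dilutions in DMSO before the final transfer into buffer, and include a common reference compound in every assay. Until then, treat affinity differences below about twofold as unresolved.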